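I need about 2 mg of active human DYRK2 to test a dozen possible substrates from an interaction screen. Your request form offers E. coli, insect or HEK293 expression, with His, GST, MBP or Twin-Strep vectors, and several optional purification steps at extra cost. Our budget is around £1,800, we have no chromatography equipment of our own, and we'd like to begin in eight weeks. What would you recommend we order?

I'd order His-tagged DYRK2 from E. coli. It autophosphorylates its activation loop during synthesis, so bacteria produce active enzyme cheaply. Ask for the following:

- Use the kinase domain with its adjoining NAPA and DH regions, and a cleavable tag.
- Run a solubility test, then grow 2 to 4 litres, inducing overnight at 18 °C.
- Include nickel purification and size exclusion, skipping tag removal unless your assay requires it.
- Check activity on DYRKtide, and freeze small aliquots in 10% glycerol.
- Spend any remainder on a kinase-dead control.

This should fit eight weeks, but confirm the price and queue. If solubility is poor, try His-MBP. A GST fusion may label substrates that the untagged kinase doesn't, so if you end up using one, recheck hits alongside DYRKtide after cleaving the tag. Insect cells are better if you need full-length protein for substrate docking, though they could stretch both budget and deadline.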